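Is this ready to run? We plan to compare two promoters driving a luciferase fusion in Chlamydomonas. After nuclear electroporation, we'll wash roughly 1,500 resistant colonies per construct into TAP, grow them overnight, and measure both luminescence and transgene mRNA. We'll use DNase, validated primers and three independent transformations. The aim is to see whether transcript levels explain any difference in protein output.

One thing is unmeasured: how much of each sample will actually produce the signal. Averaging smooths out variation among producers, but when they are rare, you may mainly be comparing one background with another. Adding individuals doesn't help, because the proportion stays the same.

Among resistant Chlamydomonas colonies, anywhere from under 5% to about 80% express the transgene. With about a third or fewer, RT-qPCR can show no clear difference while luciferase shows a large one. Dilution is the likely explanation, and you could end up claiming a translational effect that isn't there. The warning comes from one strain and reporter, with mixed results elsewhere, so test it in your hands.

Add a screen before you wash the plates. Grow 160 randomly chosen colonies per construct for three days, and score luciferase above the parent, normalised to chlorophyll. If most express with both promoters, carry on. If few do, expand the five strongest from each separately and assay them again, since expression can fade quickly. Combine equal cell numbers for RNA, and make sure the transgene amplifies well ahead of the parental and no-reverse-transcriptase controls. Keep the plate washes for population luminescence, and report that and the fraction expressing separately from the mRNA ratio of your top expressers.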